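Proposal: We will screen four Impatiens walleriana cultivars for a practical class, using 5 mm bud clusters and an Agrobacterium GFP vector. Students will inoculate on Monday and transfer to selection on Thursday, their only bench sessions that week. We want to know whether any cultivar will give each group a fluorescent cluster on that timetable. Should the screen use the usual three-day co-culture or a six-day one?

Review: A short, conventional cutoff invites concern, because it can record slow responders as failures. Repair-deficient Toxoplasma parasites, for example, survive a drug but clear visible patches in host cells too late for the usual count. Impatiens clusters also lag, generally needing six or seven days of co-culture on nearly dry filter paper, so this screen may well reject transformable cultivars.

That would mislead only if you were asking about eventual capacity. Your class has from Monday to Thursday, and a cultivar that needs six days is as unusable there as one that never responds. Use three days, exactly as the students will, and report suitability for the class.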